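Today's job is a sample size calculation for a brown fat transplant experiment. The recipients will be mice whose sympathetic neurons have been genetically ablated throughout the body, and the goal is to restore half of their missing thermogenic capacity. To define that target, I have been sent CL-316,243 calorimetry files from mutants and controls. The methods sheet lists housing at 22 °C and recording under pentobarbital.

Everything hangs on how much of the gap belongs to fat. Some should, since controls recruit brown fat at 22 °C. But anesthesia could add a large artificial deficit, probably because these mutants cannot maintain oxygen delivery. A graft wouldn't repair that, and an inflated target would leave us underpowered. The evidence is too slim to borrow a correction factor, so I need an awake pilot.

I'll request individual cages at 33 °C, 90 minutes of acclimation, and a saline injection to reveal handling effects. After a fixed recovery interval, mice get CL at 1 mg/kg under the skin. Their response is mean expenditure across roughly 40–180 minutes, clear of injection spikes, less resting baseline. I'll fit `response ~ genotype * sex + body mass` and inspect activity.

I also want respirometry on digested fat, with depot weights, UCP1 and respiratory chain proteins. If those confirm a tissue deficit, I'll calculate numbers from half the adjusted awake gap in each sex and the residual variance. If they're normal, we should reconsider transplanting at all.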